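"Detergent breaks vesicles, so their signal must vanish" is a faulty prediction. An assay recognising two proteins on these tiny membrane sacs can read higher after Tween-20, probably because several pieces of each sac retain both.

"Alkali removes pectin's esters, so an ester-preferring antibody must fail" is another. The antibody JIM5 still recognises this plant wall material after alkaline extraction. Both predictions confuse damage with undetectability.

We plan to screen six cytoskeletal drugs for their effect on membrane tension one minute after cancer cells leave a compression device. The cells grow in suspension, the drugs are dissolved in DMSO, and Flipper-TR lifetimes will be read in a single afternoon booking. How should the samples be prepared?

Holding that moment requires a damaging step, but the detected feature may endure it.

| Treatment | Apparent obstacle | What remains |
|---|---|---|
| Detergent | Vesicles break | Paired markers |
| Alkali | Esters disappear | Recognisable pectin |
| Fixative | Cells die, lipids stay mobile | Lifetime contrast |

These cases share only a pattern. Avoiding fixative would let cells recover, concealing drug effects.

Stretched cells can retain longer Flipper-TR lifetimes in paraformaldehyde, though drug-treated cells need a pilot. Stain alive with 1 µM probe for 40 minutes at 37 °C. One minute after compression, fix in 4% paraformaldehyde for 15 minutes. Give every drug and the vehicle a fixed, uncompressed control, because lipid composition also affects lifetime. Before scoring, require identically fixed cells swollen in half-strength PBS to read above those in full-strength PBS.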